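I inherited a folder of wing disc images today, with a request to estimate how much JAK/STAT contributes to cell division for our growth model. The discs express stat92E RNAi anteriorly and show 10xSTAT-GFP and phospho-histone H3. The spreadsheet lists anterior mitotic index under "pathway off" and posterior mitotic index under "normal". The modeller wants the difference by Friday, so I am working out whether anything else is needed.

That "normal" column worries me. Without Stat92E, anterior cells lose a brake on Unpaired expression, and the escaping ligand overstimulates the posterior, sometimes changing its identity. Subtracting these columns would give the modeller the gap between deficient and excessive signalling.

I need stage-matched discs without the hairpin, and I will take the difference between their anterior mitotic index and ours. Comparing posterior GFP across genotypes will reveal the spillover. For a parameter describing local inhibition, I will request an anterior dominant-negative Domeless cross, since that truncated receptor soaks up ligand and avoids overstimulating the neighbours.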